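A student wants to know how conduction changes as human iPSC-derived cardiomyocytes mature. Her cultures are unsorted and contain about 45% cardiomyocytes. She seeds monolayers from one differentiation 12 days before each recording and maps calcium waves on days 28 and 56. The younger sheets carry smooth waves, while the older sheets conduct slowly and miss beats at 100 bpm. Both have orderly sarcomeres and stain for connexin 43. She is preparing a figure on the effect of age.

**1. Can she conclude that maturation impairs conduction?**

She cannot, because her groups were also dissociated at different ages, on days 16 and 44. Beyond about day 20, unpurified cardiomyocytes tend to settle into badly connected clumps after replating. Equal recovery time does not remove this difference, and normal staining does not prove electrical continuity.

**2. How should she repeat the experiment?**

She should replate everything on one day between days 12 and 18, after coordinated beating begins, and let the sheets grow old in place. Choosing day 16 gives 12 and 40 days on the final surface, both above the required 10. Undissociated wells should accompany each time point so that she can compare velocity, maximum capture rate and wavefront continuity.

**3. How can she test whether dissociation age matters in her line?**

She can replate on days 14, 18 and 24, then map everything on day 56 at 60 and 100 bpm. This holds recording age fixed. The check is worthwhile because the boundary is approximate and has been examined in few lines.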